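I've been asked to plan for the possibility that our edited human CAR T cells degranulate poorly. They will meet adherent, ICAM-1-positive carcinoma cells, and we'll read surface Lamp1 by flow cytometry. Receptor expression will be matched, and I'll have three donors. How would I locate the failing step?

My only signal comes at the end of a chain of requirements. With such signals, a working step goes unseen whenever another condition isn't met. In fission yeast, a nuclease can cut efficiently near a chromosome end yet look useless in a killing assay, because the cells rebuild an end and live.

Likewise, healthy secretory machinery could go unseen if my cells can't hold the carcinoma. I'd be tempted to add PMA and ionophore, and blame the granules if nothing recovered. But in mouse cytotoxic cells, that bypasses TCR signalling without necessarily replacing integrin contact, and CD69 and centrosome polarisation can look normal throughout. Other labs' findings are mixed, and CARs may behave differently, so I have only a suspicion.

I'll compare unstimulated cells, drugs, targets and both at 90 minutes, starting with 10 ng/mL PMA and 1 µM A23187. If LFA-1 matters, 10 µg/mL blocking antibody should shrink the targets' contribution relative to an isotype control. Ineffective blockade won't exclude other integrins, so I'll also measure conjugation, adhesion and pulling before investigating granule delivery.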